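Isotope feeding is used to establish what a cell manufactures. Yet trypanosome parasites given carbon-13 acetate in serum show no clear label in their total fatty acids, even while making them. A large stock, some of it taken from the serum, probably swamps the new material.

Phase-locking scores can fail too. A thalamic neuron driven by alternating current through the cerebellum may fire at two opposite moments per cycle. Averaging those phases cancels them, giving a low score to a strongly driven cell.

In each, a real response fades when combined with something that behaves differently.

**Worked case**

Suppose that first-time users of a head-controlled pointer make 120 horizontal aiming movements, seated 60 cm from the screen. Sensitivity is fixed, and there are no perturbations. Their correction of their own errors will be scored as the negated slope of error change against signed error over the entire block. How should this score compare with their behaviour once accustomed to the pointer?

The block combines stages that need not obey one rule, so its score may misstate both. Settled correction corresponds to the fresh lipid or a single firing peak, and learning the sensitivity supplies the competing contribution. The parallels cannot give the direction, but in hand movements large, one-sided learning errors are known to depress the rate. We should suspect an underestimate here, making users seem sluggish at correcting.

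Neither a better detector nor a rescoring of all the data is the remedy, which is to select steady-state trials. For each user, extend a window backward from the last ten, and keep the one whose robust mean error has the narrowest 95% confidence interval. Verify that errors there are flat near zero, then fit the slope robustly, with an intercept. If the suspicion is right, this rate should exceed the whole-block score.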